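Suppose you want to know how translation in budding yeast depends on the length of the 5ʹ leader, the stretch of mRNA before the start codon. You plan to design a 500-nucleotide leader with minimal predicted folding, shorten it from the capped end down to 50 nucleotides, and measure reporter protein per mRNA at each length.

Lack of folding is not enough. In budding yeast reporters, translation falls about eightfold or only about twofold across this range, depending on how the unstructured leader is designed. Exclude known repressive cytosine-rich motifs and keep the first 50 nucleotides constant, extending at the 3ʹ end while preserving the start codon context. Together, motif exclusion and a fixed cap end give the smaller decline, though even that is not established as the pure cost of length. Before attributing any decline to length, compare your longest leader with an equally long, independently designed, motif-free one sharing only those ends. If they differ, redesign the series.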